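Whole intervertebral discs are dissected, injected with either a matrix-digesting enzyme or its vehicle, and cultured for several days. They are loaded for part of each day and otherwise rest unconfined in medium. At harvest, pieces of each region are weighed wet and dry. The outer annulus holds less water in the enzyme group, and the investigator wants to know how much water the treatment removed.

Let F be the fresh water content, where water (%) = 100 × (wet − dry)/wet. During culture, vehicle discs change by c and treated discs by t:

V = F + c and T = F + t, so T − V = t − c.

The gap equals the treated discs' own change only if c is zero. Yet outer annulus can swell in medium, probably because the surrounding muscle and ligament are gone. A positive c makes treated discs look dehydrated even when t is zero.

Separating the terms requires F. Randomize discs from each animal to day 0, vehicle and treatment, and sample the first group at dissection. Estimate c = V − F, t = T − F and T − V by region, accounting for animal and adjusting confidence intervals for multiple comparisons.

A negative t supports dehydration, and a positive c shows control swelling. Both can occur. If c is positive and the interval for t lies within a preset margin around zero, treated tissue lacked the swelling, which does not establish protection.

Laboratories report mixed results, so check c in a fresh-versus-vehicle pilot.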